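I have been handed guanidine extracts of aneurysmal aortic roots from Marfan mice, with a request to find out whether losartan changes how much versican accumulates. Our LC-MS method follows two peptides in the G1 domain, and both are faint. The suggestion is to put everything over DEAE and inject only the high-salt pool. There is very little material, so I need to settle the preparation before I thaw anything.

I should measure G1 in the unfractionated extract and spare only a little for DEAE. The high-salt pool collects molecules with glycosaminoglycan chains. In an aneurysmal wall, proteases can release much of the G1 as versikine, which lacks those chains and elutes earlier.

Could the cleaner background make up for that? At equal peptide loading, my signal changes by roughly f/p, the recovered share of molecules containing my peptide divided by the recovered share of total protein. If I kept 20% of the protein and 10% of G1, my faint peaks would halve. Proteoglycans overall gain only about threefold in human aneurysm tissue, where G1 loss outweighs the enrichment. G3 tends to rise, so a whole-versican total could look unchanged.

That expectation rests on limited human evidence, so I will check it in treated and untreated mice. I will digest extract and high-salt pool identically, compare G1 and G3 separately, and blot the early fractions for versikine. High-salt G3 may be useful for chain-bearing forms, but I cannot call it intact versican, because C-terminal fragments contain it too.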